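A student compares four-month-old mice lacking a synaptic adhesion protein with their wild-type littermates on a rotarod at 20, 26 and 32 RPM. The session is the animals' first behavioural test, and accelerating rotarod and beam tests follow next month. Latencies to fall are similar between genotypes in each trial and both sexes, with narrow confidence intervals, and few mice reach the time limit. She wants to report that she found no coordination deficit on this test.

**1. When can similar latencies conceal poor coordination through practice?**

This can happen when mice have been on a rod before. A few earlier sessions, even on another protocol and given to both genotypes alike, may teach impaired mutants enough to match controls. Such a result needs its training history stated, and a check in naive animals or on an unfamiliar task.

**2. Does that concern apply to her comparison?**

It does not. The fixed-speed session was the first behavioural test these mice received, so they brought no earlier training to it. Next month's tests cannot affect measurements already taken. She has no need for another cohort or an added reversing rod.

**3. How should she analyse and report the data?**

She should proceed as usual, comparing genotypes across speeds with an analysis that accounts for repeated measurements of each mouse. She should give the estimated difference and its confidence interval. Her reading is sound, and she can write: "Knockout mice showed no detectable coordination deficit on the fixed-speed rotarod at four months."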